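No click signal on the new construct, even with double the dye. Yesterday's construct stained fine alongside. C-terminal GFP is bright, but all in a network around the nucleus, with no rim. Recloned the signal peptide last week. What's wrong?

The protein looks stuck in the ER, where an impermeant dye can't reach it, and the recloned signal peptide is the prime suspect. Yesterday's construct clears the dye, and bright C-terminal GFP suggests that the reading frame and amber suppression are fine.

Sequence the whole plasmid and compare it with the working one, looking for these causes:

- The signal peptide may no longer be cleaved, or may be damaged enough to upset insertion. Check the junction for added or missing residues and run the translation through SignalP. Restore the original junction if it has changed.
- A stray mutation, or a new amber position, may be causing misfolding. Repair the mutation or move the site, especially if it's near a disulfide or glycosylation site.
- If the sequence is right, overexpression may be swamping export. Try a quarter as much receptor DNA, or a night at 30 °C.

While you wait, transfect with and without BCNK. GFP that stays bright without it suggests a lost amber codon or translation starting downstream. If you need confirmation of retention, a glycosylated protein held in the ER will remain Endo H sensitive.

More dye won't help. The fastest fallback is to put the old signal peptide back, with its original junction, and look for a GFP rim before staining again.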